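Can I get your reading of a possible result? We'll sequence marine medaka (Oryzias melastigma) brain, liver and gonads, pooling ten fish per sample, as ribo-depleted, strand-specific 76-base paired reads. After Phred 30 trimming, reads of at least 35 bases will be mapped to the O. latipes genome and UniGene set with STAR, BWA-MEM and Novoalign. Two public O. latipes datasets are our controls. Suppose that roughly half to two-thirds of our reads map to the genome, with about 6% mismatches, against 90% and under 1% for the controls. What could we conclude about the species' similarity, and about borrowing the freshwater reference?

The first thing I'd weigh is whether the aligners could make very similar sequences look divergent. They do lose reads as differences accumulate, but nearly identical 76-base reads map readily, as your controls would show. A 6% mismatch rate means four or five differences per full-length read, whereas Phred 30 corresponds to about 0.1% error. Three different aligners are very unlikely to manufacture that gap. Their bias actually runs the other way for identity, because discarding the most divergent reads makes the species look more alike.

Library composition could also matter. Ribo-depleted libraries contain intronic and noncoding RNA, plus residual ribosomal RNA, so they may map less well than the public data if those were poly(A)-selected. That could substantially affect UniGene mapping and shift the genome percentage somewhat. However, the genome includes introns and noncoding regions, and library type would not turn under 1% mismatches into 6% without real sequence differences.

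If the three aligners broadly agree, I would conclude that the species are substantially diverged at the nucleotide level, with roughly 94% identity in the transcribed sequence that aligns, and probably less overall. The unmapped fraction should not be read as the fraction of genes that are absent from O. latipes. The freshwater genome remains useful for orthology and annotation, but it is a poor primary mapping reference, since you would lose a third to a half of your reads and undercount faster-evolving genes. Use an O. melastigma genome or assemble your reads de novo for quantification.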